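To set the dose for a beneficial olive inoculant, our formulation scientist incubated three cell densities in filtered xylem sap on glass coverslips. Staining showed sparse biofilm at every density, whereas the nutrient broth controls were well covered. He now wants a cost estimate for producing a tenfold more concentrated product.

These data cannot justify a higher dose. Without a surface resembling the cellulose-rich vessel wall, sap assays can underestimate biofilm severalfold. He should repeat the existing doses on coverslips treated overnight at 37°C with aqueous carboxymethyl cellulose–dopamine conjugate (20 mg/mL, plus 20 µL of 1 M NaOH per mL), then rinsed three times. Because the treatment has little validation, he needs bare controls, matching cell-free blanks and growth readings. If blank-corrected coverage rises while growth stays similar, the glass was limiting attachment, and the extra cells may be unnecessary.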